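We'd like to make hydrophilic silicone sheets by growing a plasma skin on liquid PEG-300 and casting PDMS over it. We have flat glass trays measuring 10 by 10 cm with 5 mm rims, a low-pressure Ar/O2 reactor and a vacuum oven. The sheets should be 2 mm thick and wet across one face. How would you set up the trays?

Start from the fact that a weak film, formed on liquid, must survive having a backing poured over it. Films like this corrugate, and the valleys probably carry the load by resting on the container. Too much liquid lifts them clear, leaving the film free to break up.

In your trays, each millilitre adds 100 μm. For PEG-400, anything much over 50 μm yields hydrophobic silicone, whereas 20–30 μm works. I suspect that simply covering the glass with PEG-300 would fail too, and make your reactor look at fault, though the limit for your liquid is unknown.

Make depth your first experiment. Plasma-activate and weigh several trays, flood each with about 10 g, and drain them under vacuum, face down at 35°, for times ranging from a few seconds to an hour or more. Reweigh them: every 0.11 g remaining is about 10 μm, or somewhat less if liquid clings to the rims. Try roughly 20, 30, 50 and 100 μm, going lower if needed to start below half the skin's wrinkle height. Adopt the weight that gives a closed, matte skin and low water angles across the peeled, rinsed face.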